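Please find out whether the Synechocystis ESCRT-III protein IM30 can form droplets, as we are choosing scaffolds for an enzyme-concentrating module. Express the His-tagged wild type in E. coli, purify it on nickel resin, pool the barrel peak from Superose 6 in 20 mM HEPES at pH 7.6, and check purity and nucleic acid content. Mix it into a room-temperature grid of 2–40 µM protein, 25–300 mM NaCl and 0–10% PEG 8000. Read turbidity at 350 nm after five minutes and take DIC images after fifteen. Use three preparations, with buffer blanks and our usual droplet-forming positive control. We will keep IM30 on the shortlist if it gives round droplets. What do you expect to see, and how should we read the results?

I expect cloudy wells with irregular clumps, although that forecast rests on a small amount of experimental evidence on IM30 and does not follow from the protocol. Its barrels tend to aggregate when crowded, and droplets become possible once they are dismantled. The question anyone could ask beforehand is whether purification has fixed a property that the screen ought to vary. Here it has fixed assembly state, which may determine whether flexible regions are free to interact. More salt or PEG would not reliably test that.

Alongside the barrels, I will test protein premixed in 4 M urea and diluted to 32 µM in 3 M urea, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% PEG 8000. I will confirm disassembly by light scattering and a surviving folded core by circular dichroism. Turbidity cannot distinguish the outcomes, so DIC will decide. Spheres after disassembly will keep IM30 on the shortlist, showing a capacity to condense without establishing fluidity or enzyme compatibility.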